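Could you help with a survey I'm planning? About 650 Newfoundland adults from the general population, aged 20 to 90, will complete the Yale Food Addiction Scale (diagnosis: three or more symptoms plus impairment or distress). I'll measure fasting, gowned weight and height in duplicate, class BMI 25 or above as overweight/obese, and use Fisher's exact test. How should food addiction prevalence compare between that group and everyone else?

I'll begin with what the scale picks up: loss of control over eating, failed attempts to cut down and continued overeating despite harm. Those behaviours plausibly accompany sustained excess intake, and weight gain can itself add to the distress needed for diagnosis. Both point towards more cases among heavier people.

I do wonder about BMI, since it counts muscle and fat alike. Could misclassification manufacture the association? For that, muscular people above 25 would need to be especially prone to food addiction, and numerous enough to supply much of the excess. I see no reason to expect that in a general population sample. Muscular people labelled overweight, and older people with substantial fat but normal BMI, are more likely to blur a real difference. Measuring height and weight directly also removes self-report bias.

Next I'd consider age and sex. Women tend to score positive more often, while men more often exceed a BMI of 25, and younger adults tend to report more symptoms while weighing less. To erase the association, these imbalances would have to offset what is probably a twofold or greater difference. I'd expect only modest dilution, which an adjusted analysis can check.

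As a rough estimate, 5% overall prevalence gives me 30 to 35 cases, and about 60% of the sample might be overweight or obese. Rates of 7% and 2% would mean about 27 cases among 390 people against 5 among 260. Fisher's exact test suits those counts and would detect that gap, although the ratio would be imprecise.

I therefore expect food addiction to be more common in the overweight/obese group, roughly 6–8% against 2–3%, with the highest rate among those with obesity. Your plan is suitable for showing that association, though it won't establish which came first.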